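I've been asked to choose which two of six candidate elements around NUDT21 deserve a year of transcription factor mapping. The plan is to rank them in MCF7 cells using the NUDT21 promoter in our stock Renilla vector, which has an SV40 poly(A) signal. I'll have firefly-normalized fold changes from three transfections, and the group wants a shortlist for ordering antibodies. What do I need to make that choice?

NUDT21 has alternative 3′UTRs, yet every construct in my ranking would end in SV40. With this promoter in MCF7, an enhancer can lift output from a weak proximal polyadenylation site while the SV40 reading stays level or drops. I could put our most interesting element last and buy antibodies for the wrong ones.

So I need four constructs per comparison: promoter alone and promoter plus element, each with SV40 or the gene's proximal site. I'll swap SV40 out entirely, bring along about 100 bp around the new site, and transfect equimolar amounts. My table will show both normalized fold changes and the proximal one divided by the SV40 one. If that ratio sits within replicate scatter of one, SV40 is adequate under these conditions.

A higher ratio won't tell me which proteins to chase. Improved processing is likely, but action on cleavage, elongation or termination is unresolved.

Nor does extra light guarantee extra endogenous product. Before writing off any element, I'll perturb it and measure isoforms alongside total mRNA, both at rest and after activation. The antibody order waits until I can rank on both endings.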